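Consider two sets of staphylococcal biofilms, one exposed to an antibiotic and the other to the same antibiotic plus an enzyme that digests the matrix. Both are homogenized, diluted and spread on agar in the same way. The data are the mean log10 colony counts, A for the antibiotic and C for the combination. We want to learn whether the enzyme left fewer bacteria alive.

Each colony arises from one particle, whether a cell or a clump. With N viable cells averaging k per colony-forming particle, CFU = N/k. Therefore,

C − A = log10(N_C/N_A) + log10(k_A/k_C).

Extra killing makes the first term negative, while splitting clumps makes the second positive, so they can cancel.

Enzyme-only (E) and vehicle (V) controls estimate the second term, leaving (C − A) − (E − V) as the killing term. This assumes that the enzyme alone preserves viable numbers and disperses similarly under antibiotic. Validate it by inspecting the plated suspensions and recounting after harmless dispersal to matching particle sizes, where the second term approaches zero.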